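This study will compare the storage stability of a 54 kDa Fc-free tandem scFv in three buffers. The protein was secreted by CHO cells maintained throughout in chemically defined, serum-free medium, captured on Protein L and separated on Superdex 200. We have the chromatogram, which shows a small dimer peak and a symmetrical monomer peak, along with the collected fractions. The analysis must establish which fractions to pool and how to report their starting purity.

Chromatograms like this arise because Protein L captures the product through a kappa variable domain, after which size exclusion releases aggregates, dimer and monomer in that order. Assigning those peaks to product is reasonable unless the feed supplies other proteins that follow it through both columns.

Bovine plasma or serum can supply such proteins, namely IgG, albumin that associates with product, and a kappa-chain species near 50 kDa that hides under the monomer. Those feeds can warrant a Protein G flow-through step for IgG and separate checks for the others. Our cells were grown entirely without serum, so that source is absent and the usual two columns are appropriate.

We will check the fractions on routine reducing and nonreducing gels, then pool the main peak without its dimer shoulder. Concentration will come from absorbance at 280 nm and the calculated extinction coefficient. We will rerun an aliquot and report percent monomer as 100 × (monomer peak area / total protein peak area). That value will be the baseline for all three buffers.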